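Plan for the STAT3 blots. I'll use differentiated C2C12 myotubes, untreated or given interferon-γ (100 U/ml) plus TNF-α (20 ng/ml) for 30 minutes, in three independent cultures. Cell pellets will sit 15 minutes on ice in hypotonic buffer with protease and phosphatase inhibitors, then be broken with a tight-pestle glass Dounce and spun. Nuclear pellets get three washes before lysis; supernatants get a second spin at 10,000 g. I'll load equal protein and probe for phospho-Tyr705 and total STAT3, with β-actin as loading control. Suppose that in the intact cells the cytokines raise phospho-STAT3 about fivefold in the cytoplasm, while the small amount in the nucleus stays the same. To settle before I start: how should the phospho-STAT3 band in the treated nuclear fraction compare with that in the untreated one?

A phosphorylated STAT3 molecule in a treated myotube spends the 30 minutes of stimulation in the cytoplasm, since the nuclear pool is taken to be unchanged. At harvest it is chilled, and active nuclear import effectively stops. During the 15 minutes of swelling, its phosphate is protected by the cold and by the inhibitors, provided these include a tyrosine phosphatase inhibitor such as vanadate. A dimer of roughly 180 kDa is too large to diffuse readily through nuclear pores, so the wait offers little opportunity for redistribution.

The Dounce then releases the molecule into a large volume of buffer. It could still reach the nuclear sample in liquid trapped in the pellet, or inside an unbroken cell fragment, and would then mimic nuclear entry. Because the cytoplasmic signal rises fivefold, contamination making up a quarter of the untreated nuclear band would double the treated band. If the resting cytoplasmic pool were, for illustration, five times the nuclear pool, that would require about 7% carryover.

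Three washes make so much carryover unlikely. If each leaves roughly a tenth of the previous liquid, the soluble contamination falls a further thousandfold. Large, swollen myotubes also shear readily under a tight pestle. Some myofibrillar material will sediment with the nuclei, but STAT3 is mostly soluble and should wash out of it. Even 1% residual carryover would raise the band by only about 20% in this example. Since β-actin occurs in both fractions, it cannot show purity, but GAPDH and lamin B on the same blots can.

The nuclear phospho-STAT3 band should therefore be faint and about equally strong in treated and untreated samples, while the cytoplasmic band rises about fivefold.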